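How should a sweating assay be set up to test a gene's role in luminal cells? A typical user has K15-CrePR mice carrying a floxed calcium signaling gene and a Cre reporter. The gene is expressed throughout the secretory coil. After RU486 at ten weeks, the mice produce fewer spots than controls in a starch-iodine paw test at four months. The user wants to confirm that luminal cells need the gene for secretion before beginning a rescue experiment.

**Induce a new cohort on postnatal days 5 through 9, then let it age to four months.** K15-CrePR appears selective for luminal cells in that period, whereas in adults it also recombines in myoepithelial cells. These contractile cells could contribute to the sweating defect, so the existing result cannot assign it to one layer. Expect basal cells to make up as much as about half of adult K15-active cells, although the recombined share may differ. Cutting adult treatment to two days does not exclude them.

1. Establish a tolerated pup dose and give it daily across the five days. Include induced mice lacking the floxed allele, plus vehicle litters kept in their own cages.
2. Take paws at day 22 and stain for K18 and smooth muscle actin. Check gland structure too, because early deletion could disturb development.
3. In confocal stacks from each mouse, divide the number of reporter-positive myoepithelial cells by the number of reporter-positive coil cells. Accept a result near zero only when luminal labeling stands well above vehicle. Confirm loss of the gene product by layer, since a reporter does not guarantee deletion.
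4. If specificity fails, use less RU486 within the same window or validate another luminal driver.
5. Withhold further drug and repeat the sweat test at four months in all groups.
6. Section the tested paws and compare coil, duct and epidermis individually with baseline and vehicle. Myoepithelial recombination weakens a luminal-only interpretation. It points to changed fate only if initial labeling and leak are insufficient to explain it.

Early selectivity has not been consistent across laboratories, and dose and reporter may influence it. Verify it by staining adult-induced paws with the same reporter, where both layers should be positive. Begin the rescue once the defect holds with deletion confined to luminal cells.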